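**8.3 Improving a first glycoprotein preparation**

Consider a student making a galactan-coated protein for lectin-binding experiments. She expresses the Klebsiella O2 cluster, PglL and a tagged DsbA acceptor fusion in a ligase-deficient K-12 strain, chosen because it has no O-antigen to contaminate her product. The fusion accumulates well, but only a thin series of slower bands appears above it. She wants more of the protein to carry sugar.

A missing product does not imply a missing pathway. K-12 retains O-antigen genes that sometimes impede foreign glycosylation, and deleting the ligase leaves them behind. Because some systems tolerate them, begin by measuring the ladder's share of total carrier signal on an unsaturated blot. When that share is small, try deleting wbbH through wbbL, sparing wecA, before optimising cultures. Conjugate can go from a small minority of the carrier to most of it. How widely this holds is uncertain, so compare identically induced hosts for both conversion and purified sugar yield.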